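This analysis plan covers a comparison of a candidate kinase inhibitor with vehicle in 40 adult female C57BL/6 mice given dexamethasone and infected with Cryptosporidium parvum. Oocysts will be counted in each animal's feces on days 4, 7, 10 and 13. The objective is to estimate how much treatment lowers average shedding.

The comparison requires controls that shed well, so mice will live in fours, leaving only for ten-minute pellet collections. Individual caging would provide more independent units, but can leave nearly half the animals without detectable shedding and cut output by roughly an order of magnitude, obscuring efficacy. Five cages will be randomized to each arm. We will calculate log(mean count + 1) for every mouse, including nonshedders, and compare cage averages. Because the housing effect is imprecisely known, we will confirm that about nine in ten controls shed, at adequate intensity, before interpreting treatment.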